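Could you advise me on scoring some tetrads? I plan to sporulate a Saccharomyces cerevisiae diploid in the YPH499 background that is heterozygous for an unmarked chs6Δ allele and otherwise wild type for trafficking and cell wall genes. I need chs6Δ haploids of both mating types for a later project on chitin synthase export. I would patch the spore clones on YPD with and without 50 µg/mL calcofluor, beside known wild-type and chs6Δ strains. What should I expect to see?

Go ahead with YPD and 50 µg/mL calcofluor, just as you propose. Expect the chs6Δ clones to grow on the dye and their wild-type sisters to be strongly inhibited, normally two of each in a complete tetrad. All four should grow on the dye-free plate.

This medium becomes unreliable when a second mutation partly restores chitin to an export-blocked strain. Such a suppressor can look fully resistant, and finding it calls for adding buffered synthetic complete plates and sometimes measuring chitin. In your cross, however, CHS6 is the only relevant gene segregating. Each spore gets either normal export or the full block, and YPD at this dose is adequate for a difference that large.

Use light, even patches, keep both reference strains on each plate, and score once the chs6Δ reference has grown well. Restreak any patch that is hard to read. You have no need for a second medium, a higher dose or a chitin assay here, so keep the resistant clones and determine their mating types.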